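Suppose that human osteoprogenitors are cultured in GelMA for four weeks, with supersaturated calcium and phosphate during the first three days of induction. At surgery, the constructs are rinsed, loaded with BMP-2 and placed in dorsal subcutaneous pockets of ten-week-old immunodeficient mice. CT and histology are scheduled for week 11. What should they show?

A single examination after a long interval can miss something that appears early and is then cleared. Precultured gels under the skin can behave this way, showing mineral in weeks 1–3 and losing it after about week 5.

For a late examination to fail like that, the target must be transient, as it can be when no osteoinductive factor is supplied. These constructs receive BMP-2 at implantation. Under that condition they form bone, which is still present at eleven weeks.

Expect a mineralized implant on CT and bone in the sections. The schedule suits the protocol, so scan and harvest at week 11 as planned.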